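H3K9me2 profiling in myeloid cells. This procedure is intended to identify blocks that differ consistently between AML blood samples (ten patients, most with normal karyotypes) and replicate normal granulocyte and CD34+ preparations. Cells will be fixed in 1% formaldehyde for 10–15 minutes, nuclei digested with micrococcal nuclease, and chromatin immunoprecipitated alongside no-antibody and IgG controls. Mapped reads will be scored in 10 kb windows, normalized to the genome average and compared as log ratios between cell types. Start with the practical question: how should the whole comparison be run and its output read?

I'll follow a methylated nucleosome from the cell to its window score. At the start, its abundance depends on how many copies of that DNA exist. A clonal single-copy loss would lower the log2 ratio by up to one, and a gain would raise it by about 0.6, enough to mimic a block in that patient. To create a consistent difference, though, the same segment would have to change in most of the ten patients. Most have normal karyotypes, and small cryptic lesions are unlikely to recur that uniformly, so copy number should mainly produce individual outliers.

Next the nucleosome is fixed, released by nuclease and captured. Compact granulocyte chromatin could digest less readily and stay in the discarded pellet, which IgG and no-antibody controls would not measure well. To manufacture blocks, that loss would have to be substantial and specific to both region and cell type, since uniform loss normalizes away. Brief fixation and digestion matched by fragment size should limit it, and the CD34+ comparison gives me a reference much closer to blasts in chromatin compaction.

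Finally, its reads are divided by the genome average. A uniform change in H3K9me2 disappears at this step, so the score measures redistribution. That limits the wording of the conclusion but suits the aim of finding blocks.

I would run the comparison as planned, with blast-rich samples, matched digestion to mostly mononucleosomes and some digested input retained. I would drop poorly mappable windows, account for sex chromosomes, score each donor separately and join adjacent windows that shift in the same direction across patients. Known karyotypic lesions can be masked in the affected patients. I would read the recurring blocks as real relative gains or losses of H3K9me2. Those differing from both normal populations are the best AML-associated candidates, while those differing only from granulocytes probably reflect maturation.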